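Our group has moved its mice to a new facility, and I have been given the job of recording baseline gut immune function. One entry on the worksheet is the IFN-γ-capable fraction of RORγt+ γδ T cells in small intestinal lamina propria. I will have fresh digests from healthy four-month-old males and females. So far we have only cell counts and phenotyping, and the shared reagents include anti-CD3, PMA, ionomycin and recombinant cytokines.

What I enter will depend above all on what the cells see before restimulation. Either anti-CD3 or PMA/ionomycin by itself would give me a baseline close to zero, even with capable cells in the dish. I should expose them to IL-23 first.

I associate that cytokine with IL-17, but what matters is which signal these cells respond to. They seem to add Tbet while holding on to the IL-23 receptor. The textbook choice, IL-12, draws out a similar frequency of IFN-γ-only cells but fewer dual producers, distorting both the size and the makeup of the response.

My bench plan uses final concentrations.

1. I will distribute every digest among four wells of complete medium at 37°C, labeled background, unprimed, IL-23 and IL-12.

2. I will start the last two with mouse IL-23 at 40 ng/mL and IL-12 at 20 ng/mL respectively, then wait 3 hours. No transport inhibitor goes in yet.

3. I will add monensin (GolgiStop, 1 µL/mL) everywhere, plus PMA (50 ng/mL) and ionomycin (750 ng/mL) everywhere except the background well. Incubation continues for 3.5 hours.

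4. After a cold PBS wash, I will label dead cells, CD45, CD3 and TCRγδ. Fixation, permeabilization and staining for RORγt, IL-17A and IFN-γ follow.

5. I will calculate 100 × (dual producers + IFN-γ-only cells) / live RORγt+ γδ T cells and deduct the background well's percentage.

I expect a distinct double-positive population with IL-23. Should IFN-γ be missing, IL-17A staining will not reassure me, since it appears without successful priming. I would test the IL-23 lot and stain for Tbet, which the response requires. Tbet-deficient cells would make a good negative control if I can get some.

The worksheet will carry both subsets and the exact stimulus. These doses and times are workable but not proven optimal, and the IL-12 comparison has only a small evidence base, so I will judge that gap from my own matched wells.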